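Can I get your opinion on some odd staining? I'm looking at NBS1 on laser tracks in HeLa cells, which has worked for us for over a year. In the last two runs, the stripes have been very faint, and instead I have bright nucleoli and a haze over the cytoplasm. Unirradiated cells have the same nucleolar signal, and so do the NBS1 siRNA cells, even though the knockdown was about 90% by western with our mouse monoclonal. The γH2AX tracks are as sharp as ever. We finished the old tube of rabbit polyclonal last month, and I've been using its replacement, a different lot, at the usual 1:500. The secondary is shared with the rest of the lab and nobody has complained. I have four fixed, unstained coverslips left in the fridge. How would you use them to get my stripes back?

The new polyclonal lot is almost certainly responsible. Signal that survives a 90% knockdown is nonspecific, and sharp γH2AX tracks show that the damage is fine. Your mouse monoclonal may be the quickest way back.

Assuming all four coverslips were irradiated, I'd block for an hour in 5% BSA and use them like this:

- Stain the first with the monoclonal at its recommended dilution, or about 1:100, overnight at 4°C. It may not work in immunofluorescence, but stripes would confirm that the samples are good.
- Give the second the new lot at 1:2000 overnight, with three 10 minute washes in PBS with 0.1% Tween, in case it is simply more concentrated.
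- Use the third for a borrowed aliquot of the old lot or another proven NBS1 antibody.
- Save the fourth to refine whichever works best.

Co-stain to locate the tracks, choosing a different host species, such as rabbit γH2AX with your monoclonal. I wouldn't spend a coverslip on the secondary, since it works for everyone else.

Because the stripes weakened as the background rose, dilution may well not rescue this lot. Send the supplier your siRNA images now and ask for the old lot or a replacement. Validate whichever antibody you settle on with fresh knockdown coverslips, then reserve several tubes of that lot.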